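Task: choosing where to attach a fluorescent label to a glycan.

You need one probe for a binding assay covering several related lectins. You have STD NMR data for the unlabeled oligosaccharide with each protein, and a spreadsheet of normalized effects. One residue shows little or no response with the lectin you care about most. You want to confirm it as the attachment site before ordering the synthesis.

Possible problem: The quiet residue may be a key contact. Exchange between free and bound forms can flatten its peaks until no STD is measurable, even with ligand in 50-fold excess. Labeling it could impair the binding you want to assay.

Check: Go back from the spreadsheet to the spectra. Superimpose each mixture's unfiltered off-resonance spectrum on that of the free glycan, matched for buffer, temperature and field. Examine all assigned signals for changes in width and height.

Action: If the residue broadens severely and selectively with a lectin, count it as probably involved and choose another site. Discard that lectin's percentages, because they were scaled only to surviving signals. Instead, mark broadened protons and protons with clear STD separately, and keep the label away from both groups. A competitor should restore sharper lines if binding is responsible.

If the residue is already broad without protein, its role is undetermined. Prefer a residue that stays sharp and lacks STD with every lectin. That means only that no contact was detected, so test the finished probe for binding.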